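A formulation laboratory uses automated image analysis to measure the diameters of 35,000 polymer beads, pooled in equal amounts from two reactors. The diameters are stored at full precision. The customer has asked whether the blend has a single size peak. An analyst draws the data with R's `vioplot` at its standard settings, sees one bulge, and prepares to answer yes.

**1. Why is that answer premature, despite so many beads?**

The violin is a smoothed estimate. Its default smoothing can fuse equal groups lying roughly 2.5 within-group standard deviations (SD) apart, although their combined distribution really has two peaks. Tens of thousands of observations do not prevent this.

**2. What should the analyst do before replying?**

The key step is Hartigan's dip test, `diptest::dip.test(diameter)`, which needs no bandwidth. A low p-value is evidence of multiple modes and outweighs the smooth outline. The analyst should then compare `DataVisualizations::MDplot` with a narrow-binned histogram, looking for substantial peaks that appear in both.

**3. What can the customer be told if these checks find nothing?**

The reply should say "no evidence of multimodality" and give the functions used and their sensitivity. To establish that, apply them to simulated samples of 35,000, with one group or two groups 2 to 3 SD apart, about 100 times each. Equal Gaussian groups closer than 2 SD truly have one peak, so the reactors could still differ.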